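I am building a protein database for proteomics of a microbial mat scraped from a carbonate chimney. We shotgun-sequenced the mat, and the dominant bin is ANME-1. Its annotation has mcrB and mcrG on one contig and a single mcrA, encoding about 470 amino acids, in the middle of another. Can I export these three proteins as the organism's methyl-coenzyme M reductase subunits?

Exporting predicted proteins is the usual route, but it omits anything the gene caller skipped. Your McrA is about 100 residues short. Some ANME-1 carry such a truncated copy in addition to a full-length one beside mcrBG. If a contig ends inside the operon copy, its remnant can go unannotated, so your database could lack the full-length subunit.

Extract the raw DNA from mcrG to the contig end and search all six frames against full-length ANME-1 McrA. Use nucleotide alignment for a tiny remnant. Then inspect the short gene's neighbors for XerC/XerD-type integrases, the recurring signature of the extra copy.

Align any fragment and the short gene to one reference. Pieces of a single gene should complement each other, apart from assembler overlap. Shared positions with different neighbors indicate two loci, which you should check with junction-spanning reads.

If both the fragment and the integrases are present, label your protein a probable truncated copy of unknown function, and recover the operon copy by PCR or long reads. That also tests the arrangement, which is known only from metagenome-assembled genomes.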